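A frameshift in a yeast retrotransposon's integrase stops the element inserting into chromosomes. It also removes a protein that promotes recombination without catalysis, so it exaggerates how far recombination falls when only insertion fails. A stable but inactive integrase gives the proper baseline.

Any control that removes two activities overvalues the one on its label.

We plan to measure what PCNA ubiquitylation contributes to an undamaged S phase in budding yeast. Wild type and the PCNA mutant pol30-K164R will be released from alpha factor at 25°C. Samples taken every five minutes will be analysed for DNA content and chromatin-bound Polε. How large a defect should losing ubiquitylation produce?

A single change is again being trusted to subtract one activity from a part with several. Like the frameshift, K164R takes away extras: a SUMO site, and possibly some basic clamp function. Any defect could therefore overstate ubiquitylation's share. Here, though, the point mutant is the suspect, and deleting the modifying enzyme provides the check.

Suspect a small true effect. In fission yeast, K164R can slow bulk replication and reduce bound Polε, probably by impairing PCNA, whereas losing the ubiquitin ligase Rad18 chiefly delays late regions and leaves gaps. Labs disagree, and budding yeast mainly attaches SUMO during undamaged replication, so test it directly.

1. Run wild type, K164R, rad18Δ and the double mutant together.
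2. Add the SUMO ligase deletion siz1Δ, alone and with rad18Δ.
3. Score entry separately from progression.
4. Count a defect as ubiquitin-dependent only if K164R and rad18Δ share it and their combination is no worse.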